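# Inhibiting JAK/STAT in part of the Drosophila wing disc

In third instar wing discs, anterior RNAi against domeless (dome) or stat92E raises JAK/STAT signalling in the untargeted posterior compartment. There, the notum marker mirror falls and ectopic Nubbin-positive wing tissue forms. Using the posterior as an internal control therefore hides its response and exaggerates the knockdown.

The pathway normally restricts expression of its own ligand, Unpaired (Upd). After knockdown, upd mRNA rises and fails to resolve into five hinge spots, and the extra ligand changes the fate of neighbours that can still respond.

1. For anterior inhibition without ectopic wing tissue, drive truncated Dome (UAS-domeΔCYT) with ci-gal4 at 25 °C instead of RNAi. It is considered a milder inhibitor, so confirm that the 10xSTAT-GFP reporter falls in the targeted region. It lacks the intracellular domain but still traps Upd, which may be why it causes no ectopic wing. Whether posterior signalling stays entirely normal isn't established.

2. If you need dome RNAi, coexpress truncated Dome to prevent the ectopic wing tissue. Use a hairpin against the deleted intracellular region, such as VDRC 106071, so that it spares the truncated transgene. The same rescue isn't established for stat92E RNAi.

3. Raise driver-only controls in parallel, and normalize each compartment to the matching region of those discs.

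4. Image 10xSTAT-GFP and Nubbin in late third instar experimental and control discs at identical settings. If untargeted tissue is brighter or has ectopic Nubbin, reject it as a baseline and, if using RNAi alone, switch to truncated Dome. If it matches, use it for that driver and stage. If you can't check, rely on separate controls.

Truncated Dome has its own effects on the disc. Driven anteriorly, it leaves compartment size about normal but shrinks the anterior hinge, bringing wing and notum together. Driven posteriorly with en-gal4 at 29 °C, it shrinks that compartment, so expect the posterior-to-anterior area ratio to fall to about a quarter of normal. If the compartment disappears, the anterior Dpp stripe goes too. Driven in the hinge with hth-gal4, it induces ectopic Spalt in nearby wing cells and often duplicates wing pattern.

Whether RNAi raises signalling in neighbours isn't established for posterior knockdown, small clones or other discs. In those settings, use separate control discs until your own comparison shows that the untargeted tissue is normal.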